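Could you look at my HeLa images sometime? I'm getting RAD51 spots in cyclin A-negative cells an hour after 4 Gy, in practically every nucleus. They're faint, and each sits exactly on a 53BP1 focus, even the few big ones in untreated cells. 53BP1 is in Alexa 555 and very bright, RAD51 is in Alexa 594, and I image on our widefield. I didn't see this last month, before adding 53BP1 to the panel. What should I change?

Move 53BP1 to Alexa 488, or to 647 if cyclin A occupies green. This is almost certainly bleed-through: a typical widefield 594 filter set picks up plenty of bright Alexa 555. The big spots in untreated cells fit too, since those are probably G1 53BP1 nuclear bodies, which normally lack RAD51.

To confirm it, image these controls at your usual RAD51 exposure:

- Stain one slip with only the 53BP1 primary and its 555 secondary. Spots in the 594 channel mean bleed-through.
- Stain another with the 53BP1 primary and both secondaries. If spots appear only here, or get brighter, the 594 secondary is cross-reacting. Use highly cross-adsorbed secondaries and check that the primaries come from different species, because changing dyes won't fix two rabbit antibodies.

For the next run, I'd use RAD51 in 488, cyclin A in 555 and 53BP1 in 647, and dilute the 53BP1 primary another two- to fourfold. If you have no far-red filter, stain RAD51 and 53BP1 on separate slips, each with cyclin A.

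Add a 4 hour time point as a positive control, since RAD51 foci are still developing at one hour. Don't use the RAD51 counts from the current images, as the cyclin A-positive cells will be contaminated too.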